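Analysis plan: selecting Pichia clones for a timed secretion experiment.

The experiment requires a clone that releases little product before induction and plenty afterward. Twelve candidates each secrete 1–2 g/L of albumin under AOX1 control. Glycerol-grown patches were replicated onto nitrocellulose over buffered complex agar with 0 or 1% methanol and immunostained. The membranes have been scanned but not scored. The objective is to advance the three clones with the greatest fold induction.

Rank the clones using diluted culture supernatants, and reject none for staining darkly without methanol. At these secretion levels, uninduced and induced patches can both reach maximum color. Their intensity ratio would then be near one even for a well-regulated clone. Partial derepression after glycerol, combined with hours of protein capture, is the probable cause, although it has not been established.

Each clone will be grown in replicate and split into density-matched cultures with and without methanol, incubated separately. An empty-vector strain will define background. Supernatants collected at the same time will be diluted in twofold steps and Western blotted, with each pair on one membrane.

Only lanes in which signal falls in proportion to dilution will be scored. Relative concentration will be calculated as background-subtracted signal multiplied by dilution factor. Fold induction will be the induced concentration divided by the uninduced concentration. Where uninduced product is undetectable, the detection limit will be substituted and the ratio reported as a lower bound.

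The existing scans will serve only as qualitative records.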